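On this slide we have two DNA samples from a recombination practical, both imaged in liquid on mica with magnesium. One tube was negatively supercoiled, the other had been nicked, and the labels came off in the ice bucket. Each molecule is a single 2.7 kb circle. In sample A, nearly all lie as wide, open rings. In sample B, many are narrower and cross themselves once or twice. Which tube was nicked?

Most of you would pick the more open sample, A, and you would be right. That reading can fail for small right-handed catenanes on this surface. There, deposition removes most plectonemic crossings, while interlinking induces a positive loop that nicked rings accept and negatively supercoiled rings resist, so the nicked molecules can bunch up more. But these are single circles, with no partner ring to induce that loop. Magnesium reduces the contrast between them without reversing it. We therefore label A as nicked and B as supercoiled, and carry on.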